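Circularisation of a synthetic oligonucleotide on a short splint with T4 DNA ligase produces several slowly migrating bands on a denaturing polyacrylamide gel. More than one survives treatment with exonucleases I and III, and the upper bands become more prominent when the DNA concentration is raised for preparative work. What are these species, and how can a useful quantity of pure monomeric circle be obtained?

The resistant bands are almost certainly monomeric, dimeric and larger circles, while those that disappear are linear precursor and concatemers. A splint can bridge two different molecules as well as the ends of one, and that intermolecular reaction gains as concentration rises. The fastest resistant band is usually the monomer circle. Circles migrate anomalously against linear ladders, so confirm it against a very dilute ligation, with digested unligated oligo as a check that digestion is complete.

Scale up by volume. Anneal about 0.1 to 0.5 µM phosphorylated oligo with a 1.5 to 2-fold excess of splint, then ligate for a few hours at room temperature. If the volume becomes awkward, add the oligo in small portions every 20 to 30 minutes to the ligase and splint, keeping unreacted ends scarce. Diluting the ligase buffer about tenfold can also favour monomer.

Heat-inactivate, concentrate, and digest with exonucleases I and III. Circular multimers survive, so finish with denaturing PAGE, cutting out the monomer using a stained side lane to avoid UV damage. Crush, soak overnight and precipitate with glycogen, allowing for losing about half.

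If multimers persist, move the junction away from secondary structure, or try CircLigase, which needs no splint and strongly favours monomers but costs more at scale.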